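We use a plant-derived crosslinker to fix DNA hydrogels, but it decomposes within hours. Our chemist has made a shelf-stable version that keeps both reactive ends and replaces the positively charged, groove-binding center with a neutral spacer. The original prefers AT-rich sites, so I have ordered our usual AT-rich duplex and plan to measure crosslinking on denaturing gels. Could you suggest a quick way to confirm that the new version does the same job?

Order GC-containing duplexes too, because your usual substrate could now be among the worst. A cationic hydrogen-bond donor can favor the AT-rich minor groove while clashing with guanine amino groups. Removing it takes away both the attraction and the exclusion, so the preference may reverse even with both reactive ends intact. Evidence for reversal is limited, so test it directly.

Give each matched duplex one candidate site, with single and double GC substitutions at central, reacting and flanking positions. Run fresh original and analog across this panel at the same pH, choosing a subsaturating exposure on each compound's best substrate. Divide crosslinked intensity by crosslinked plus uncrosslinked intensity, then rank the duplexes within each compound.

Map the reacting bases by heat depurination, piperidine cleavage and fragment analysis. Include samples without crosslink bands, which may carry adducts on one strand. Check the intact product's added mass as well, although that cannot distinguish isomers.

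Treat the compounds as interchangeable only if their rankings and reaction sites agree, including on duplexes the original rejects.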